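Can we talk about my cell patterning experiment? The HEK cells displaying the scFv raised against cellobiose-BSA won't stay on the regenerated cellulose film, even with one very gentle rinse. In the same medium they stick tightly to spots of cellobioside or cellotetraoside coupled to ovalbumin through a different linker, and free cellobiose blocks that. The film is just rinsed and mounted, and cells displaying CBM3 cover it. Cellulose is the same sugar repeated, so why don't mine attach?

Most likely your scFv recognizes the nonreducing end of the sugar, which the film barely offers. Antibodies raised against short sugar haptens often enclose the terminal residue in a pocket. Both your ovalbumin conjugates present that end at high density, so binding to cellotetraoside doesn't show that it can bind within a chain.

Cellulose has just one such end per hundreds of glucoses, and its internal units are packed against neighbouring chains. CBM3 has a flat face suited to that packed surface. Your controls argue well against faulty display, linker recognition or a bad film.

To check, compare soluble cellobioside with an analogue blocked at the nonreducing 4-hydroxyl, if you can get one. Loss of competition supports end recognition. If both compete, chain packing is the likelier obstacle. A quicker, rougher test is brief endoglucanase treatment of the film to create ends. Wash thoroughly, then look for attachment that cellobiose blocks, though a negative result won't settle it.

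For patterning on plain cellulose, use the CBM3 cells. If you want to keep the scFv and its sugar-sensitive attachment, print your cellobioside-ovalbumin onto the film, coupling it by mild periodate oxidation and reductive amination if it washes off. Quench leftover aldehydes before seeding. The bare film then gives you a ready-made nonadhesive background.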